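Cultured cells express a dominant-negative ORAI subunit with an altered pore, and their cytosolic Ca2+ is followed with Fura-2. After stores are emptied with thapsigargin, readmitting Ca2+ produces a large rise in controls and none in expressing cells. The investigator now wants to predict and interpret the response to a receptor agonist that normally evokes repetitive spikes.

The telling detail is that inhibition was judged in one assay, while the prediction concerns another that may need far less influx.

During each spike, stores release Ca2+. Much is recaptured, and an amount L is exported. With spikes separated by time T, stores stay supplied if mean influx J is at least L/T. A flat add-back shows only that influx is below some detection limit D. Both conditions hold whenever L/T ≤ J < D, so a cell can look fully blocked and keep oscillating.

A mutant can leave such influx because incorporating it need not silence a channel. The outcome depends on the cell: with ORAI1-E106Q, carbachol oscillations may persist in HEK293 cells but largely cease in HSG salivary cells. The residual influx is inferred from recordings of about 15 minutes, so test each system against J = 0 directly.

1. Titrate the agonist until most controls oscillate, and match expression if comparing mutants.
2. Record control, mutant and zero-entry cells side by side in 2 mM Ca2+, using Gd3+ or ORAI triple knockout for zero entry. This comparison matters most.
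3. Give mutant cells 5 µM Gd3+. If spiking stops, residual entry probably sustained it. Triple knockouts should show no further inhibition.
4. Finish with thapsigargin to relate each cell's spiking to its maximal entry.
5. Score cells as oscillating (repeated spikes returning to baseline), plateau (at least 25% of the initial peak for five minutes) or nonresponding (at most one spike). Report fractions per coverslip and frequency among oscillators, since lowering J can convert plateaus into oscillations.
6. If cells run down, repeat in 1 mM Gd3+, which blocks entry and extrusion, bringing both J and L near zero. Restored spiking indicates intact release and reuptake.

Call the block functionally complete only if mutant cells run down like the zero-entry reference.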